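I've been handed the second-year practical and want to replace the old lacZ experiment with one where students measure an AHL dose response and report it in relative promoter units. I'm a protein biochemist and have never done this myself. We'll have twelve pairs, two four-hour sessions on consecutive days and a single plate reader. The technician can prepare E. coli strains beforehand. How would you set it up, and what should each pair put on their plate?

I'd have students induce cultures on day one and read endpoints on day two, so each pair needs only five minutes on the reader.

Ask the technician for three strains in one host: a LuxR receiver driving GFP, a J23101 constitutive reference with the same RBS, GFP and backbone, and an empty vector control. Have them at about OD600 0.1 when class starts, in M9 with glycerol, casamino acids, thiamine and antibiotic, since LB fluoresces. Keep 3-oxo-C6-HSL frozen at 10 mM in DMSO.

Each pair gets a black, clear-bottom 96-well plate. Columns 1 to 11 hold threefold dilutions from 1 µM final, and column 12 has no AHL. Rows A to C get receiver, D and E reference, F and G empty vector, and H medium alone. Give rows D and E solvent in place of AHL, because if the reference carries LuxR, AHL can repress J23101 and inflate the ratios. Each well takes 20 µL of tenfold concentrated AHL or matching diluted solvent and 180 µL of culture or medium. Shake overnight at 30 °C under breathable seals.

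On day two, unseal and read OD600 and fluorescence (485/520 nm) at one fixed gain. Students subtract blanks, calculate fluorescence per OD, subtract the empty vector value and divide by the mean of the similarly corrected reference wells. This approximates relative promoter units, which strictly use synthesis rates in exponential growth. They then fit a Hill curve, just as for ligand binding.

Rehearse once to set the gain and dose range, and keep those data for any pair whose plate fails.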